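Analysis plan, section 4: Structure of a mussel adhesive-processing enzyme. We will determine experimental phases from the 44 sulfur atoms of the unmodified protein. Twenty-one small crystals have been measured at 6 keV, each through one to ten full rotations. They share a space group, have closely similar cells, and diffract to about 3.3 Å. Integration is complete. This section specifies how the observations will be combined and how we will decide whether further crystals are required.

Before any crystal is rejected or added, all consistently indexed, unmerged data will go through phenix.scale_and_merge with Friedel mates separate and minimum_datafile_fraction lowered to retain short sweeps. Its local scaling and anomalous weighting protect differences of about 1%, which residual errors from conventional scaling can conceal at any multiplicity. We will aim for multiplicity of a few hundred and overall I/σ comfortably over 100, collecting more only if this merge shows weak signal. Because support for this choice is limited, we will also compare its half-set anomalous correlation with those from AIMLESS and XSCALE.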